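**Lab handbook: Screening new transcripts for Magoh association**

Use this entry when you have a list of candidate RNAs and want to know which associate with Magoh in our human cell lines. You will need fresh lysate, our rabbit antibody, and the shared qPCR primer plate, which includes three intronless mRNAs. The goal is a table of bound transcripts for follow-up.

Scoring against intronless mRNAs can wrongly discard weak candidates, because exon junction subunits can bind those references too.

1. Precipitate equal lysate portions with equal amounts of anti-Magoh and rabbit IgG, so that background is measured directly.
2. Divide Magoh percent input by IgG percent input for each amplicon, because nonspecific recovery differs among RNAs.
3. Score intronless transcripts identically, since they may be weakly bound.
4. Accept a negative only if it sits near IgG and is unchanged by Magoh depletion. Labs disagree about these transcripts, and yours may prove unbound.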